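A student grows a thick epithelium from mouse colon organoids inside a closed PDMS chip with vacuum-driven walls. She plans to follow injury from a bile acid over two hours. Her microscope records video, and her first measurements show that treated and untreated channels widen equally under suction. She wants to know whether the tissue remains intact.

**Which measurement matters most?** She should film recoil after sudden venting, fit ε(t) = ε_rest + A·exp(−t/τ) beyond any instant jump, and finally repeat on the stripped chip with identical pneumatics.

**Why is equal widening inconclusive?** The polymer governs the extent of stretch. Soft tissue can nevertheless slow the return substantially, so injury appears as the retardation time τ falling toward the stripped value.

**Will this work for mouse colon?** That is uncertain, since results vary between groups. She must verify that healthy cultures stay above baseline, beyond measurement scatter, for both hours.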